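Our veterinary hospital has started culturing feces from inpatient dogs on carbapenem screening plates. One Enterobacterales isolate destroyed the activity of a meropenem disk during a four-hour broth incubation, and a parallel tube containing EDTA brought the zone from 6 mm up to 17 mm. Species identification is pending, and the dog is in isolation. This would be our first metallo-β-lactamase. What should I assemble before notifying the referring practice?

Disk inactivation tests use hundreds of times the cell density of an MIC test, so even slight hydrolysis can consume the meropenem. A chromosomal serine enzyme may be enough, and EDTA may reverse the result by suppressing cells. Support for that mechanism is limited, but it means your zones cannot establish enzyme class alone.

1. Tell the practice that the screen is positive and a carbapenemase is unconfirmed. Keep the dog isolated.
2. Get carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. If the isolate is resistant and has a metallo-β-lactamase gene, report it as planned.
3. Otherwise, repeat the incubation using imipenem disks with and without relebactam, alongside known serine and metalloenzyme producers. Recovery resembling the serine control argues for a serine enzyme. An unchanged zone leaves a metalloenzyme possible.
4. Send the isolate for sequencing if the answer is unclear or you lack those disks.

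Even with low MICs, negative PCR and ceftazidime-avibactam susceptibility, finish step 3 or 4 before ending isolation. Genuine IMP-27 producers can show all three.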